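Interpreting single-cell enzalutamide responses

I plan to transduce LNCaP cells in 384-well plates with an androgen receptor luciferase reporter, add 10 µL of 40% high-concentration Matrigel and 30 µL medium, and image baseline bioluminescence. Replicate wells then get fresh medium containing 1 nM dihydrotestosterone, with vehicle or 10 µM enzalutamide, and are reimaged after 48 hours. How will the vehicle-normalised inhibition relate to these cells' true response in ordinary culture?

The main question is whether the matrix changes drug exposure. Ten microlitres of 40% high-concentration Matrigel contains roughly 80 µg of protein, comparable to the serum protein in 30 µL of ordinary medium, so it is unlikely to be a major additional sink. Both compounds should diffuse through a gel about a millimetre deep within hours. Retained liquid could dilute them by about a quarter, but preserves their ratio. Enzalutamide at 10 µM should remain strongly inhibitory against 1 nM dihydrotestosterone, and a several-fold loss of free drug would be needed to change that substantially.

Matrix contacts and growth factors could also alter signalling. However, LNCaP cells remain androgen responsive in Matrigel, and a 48-hour receptor reporter is a fairly direct readout of the drug's target. Shared effects on brightness or luciferin access largely cancel against baseline and vehicle. Luciferase made before treatment should mostly have turned over by then.

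The vehicle-normalised inhibition should therefore approximate the response in ordinary culture with the same medium and hormone dose, showing strong suppression without a large systematic bias. Calculate each cell's 48-hour-to-baseline ratio, retaining cells that become dim, and express inhibition as one minus the treated ratio divided by the vehicle ratio.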